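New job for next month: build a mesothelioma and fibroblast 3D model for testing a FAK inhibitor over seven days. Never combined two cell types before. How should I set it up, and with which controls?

I'd make mixed spheroids and embed them in collagen, which lets you measure both growth and invasion.

1. Label the populations with different stable fluorescent proteins, since dyes fade over a week.

2. Seed 1,000 mesothelioma cells with 1,000 fibroblasts per well in round-bottom, ultra-low attachment 96-well plates. Spin at 200 g for three minutes and leave for 48 to 72 hours.

3. Embed in 2 mg/mL neutralised collagen I over a thin, preset collagen layer. Use one medium throughout, with about 2% serum if your fibroblasts persist in it.

4. Add inhibitor the next day, spanning roughly 10 nM to 10 µM, and refresh every two to three days.

5. Image on days 0, 3, 5 and 7 for tumour fluorescence and invasion area. Whole-well ATP cannot separate the two populations.

Include each cell type alone across the same doses, matched DMSO at 0.1% or less, cell-free gel and a kill control such as staurosporine. Confirm reduced FAK Y397 phosphorylation, and ideally repeat with a second inhibitor. Use four to six wells per condition in three independent runs, and check merlin status, which may influence sensitivity.

Pilot tumour-to-fibroblast ratios of 3:1, 1:1 and 1:3 for the full week first, choosing one whose gel stays attached and doesn't shrink. Fibroblasts can contract collagen late in the week, and FAK inhibition may reduce this, distorting area comparisons. If every ratio contracts, try 4 mg/mL Matrigel without collagen and check that your cells still invade. If you only need viability, leave the spheroids unembedded, although this may underestimate matrix-dependent effects.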